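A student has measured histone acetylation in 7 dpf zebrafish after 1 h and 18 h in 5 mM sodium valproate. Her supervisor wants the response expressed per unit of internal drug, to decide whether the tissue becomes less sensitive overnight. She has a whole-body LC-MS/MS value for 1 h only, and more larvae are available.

**1. Can the 1 h value serve as a minimum for overnight exposure?**

It cannot. A steady rise to a plateau assumes fixed uptake and elimination constants, which larvae with functioning livers and kidneys need not have. Plan for only 1–3% of the bath inside, with the overnight level near a third of the 1 h level.

**2. How would that affect her conclusion?**

Reusing the early concentration could understate the overnight response per unit of drug about threefold, suggesting desensitization where exposure simply fell. The decline is not consistent across laboratories, so she must check it herself.

**3. What should she do?**

She should measure drug and acetylation at both times on three days, pooling at least six larvae per drug sample. She needs uniform 15-second washes, a dip-and-wash control, and larval-matrix standards covering 5–500 µM in tissue. She can then divide each vehicle-corrected response by its matching concentration. Even that ratio needs caution, because effects can outlast drug levels and whole-body values do not establish exposure in any one organ.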